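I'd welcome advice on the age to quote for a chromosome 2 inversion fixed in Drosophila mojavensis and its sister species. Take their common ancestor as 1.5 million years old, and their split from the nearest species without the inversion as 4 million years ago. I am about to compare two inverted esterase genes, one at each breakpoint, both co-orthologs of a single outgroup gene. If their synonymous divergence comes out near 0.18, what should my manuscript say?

Most people would divide 0.18 by twice the neutral rate of 0.0111 and quote 8.1 million years. However, Drosophila inversions can split pre-existing duplicates, whose divergence then exaggerates the inversion's age, even with one copy in the outgroup. A single gene pair's synonymous divergence is the basis for that gap, but the remedy holds even if clock error is responsible. Place the inversion between the carriers' ancestor and their split from the nearest noncarrier. Since 8.1 is clearly older, quote 1.5 to 4 million years for the inversion and give 8.1 separately for the duplication.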